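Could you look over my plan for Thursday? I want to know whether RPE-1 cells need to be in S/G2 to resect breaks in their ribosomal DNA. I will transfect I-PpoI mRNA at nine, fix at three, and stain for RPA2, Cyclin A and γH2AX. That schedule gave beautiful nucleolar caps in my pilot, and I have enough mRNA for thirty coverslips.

Most people would start with that bright six-hour sample, but it can hide the dependence you want to test. Nucleolar RPA is largely restricted to S/G2 for two hours, then appears in G1 from about four, possibly because recutting keeps breaks open.

Spread your coverslips over 0, 1, 2, 4 and 6 hours, making two hours the main comparison. Confirm similar γH2AX in both Cyclin A groups, then plot each group's RPA-positive fraction of damaged cells. An early gap means prompt resection depends on stage, even if it later closes. Report late G1 signal separately.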